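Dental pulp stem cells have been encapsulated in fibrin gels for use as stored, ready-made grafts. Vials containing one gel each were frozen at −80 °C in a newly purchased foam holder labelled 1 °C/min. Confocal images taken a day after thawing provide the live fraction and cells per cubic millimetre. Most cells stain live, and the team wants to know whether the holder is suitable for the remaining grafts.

Start with heat flow. Except while ice formation releases heat, a vial cools at approximately

rate = (vial temperature − freezer temperature)/(R × C),

where R is thermal resistance and C is the loaded heat capacity. No label can fix all these terms, and similarly rated holders can differ about threefold in cooling time.

The rate must therefore be measured. Log a medium-filled dummy vial every one to five minutes over about four runs, using the intended load, starting temperature and shelf. Because cooling slows as the temperature gap closes, use a defined interval:

rate = 30 °C/(minutes from −10 to −40 °C).

If this is well above 1 °C/min, add insulation or thermal mass and remeasure.

Next, staining counts intact membranes, so early live cells include injured cells that will die later. Compare death, growth, spreading and secretion with unfrozen gels at both 24 and 96 hours. Since shrinkage raises density, calculate total cells = density × gel volume.

Evidence tying late damage specifically to cooling rate is thin, so require both a reproducible curve and sustained recovery in your own gels.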